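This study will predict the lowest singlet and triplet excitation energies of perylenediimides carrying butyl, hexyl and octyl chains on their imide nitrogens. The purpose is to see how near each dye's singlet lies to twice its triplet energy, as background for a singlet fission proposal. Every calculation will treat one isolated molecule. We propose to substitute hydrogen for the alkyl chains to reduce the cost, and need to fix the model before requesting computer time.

Use the hydrogen-capped model as proposed. For N-alkyl perylenediimides, it gives adequate monomer excitation energies, which are the only quantities this study will report.

Shortening side chains becomes a problem when the target is the coupling that turns an excited singlet into two triplets on neighbouring molecules. In computed perylenediimide pairs displaced about 3.2 Å along their length and 0.4 Å across it, that coupling drops by some 40% when phenylethyl is reduced to hydrogen or methyl. Such pairs need at least ethyl, which is good to about a tenth, and other packings call for a comparison with the whole chain. Even there, however, the excitation energies are almost unaffected.

Our calculations contain a single molecule, so no intermolecular coupling enters the result. We will optimise the hydrogen-capped monomer, calculate its lowest singlet and triplet excitation energies at one consistent level, and report twice the triplet energy minus the singlet energy. All three dyes reduce to the same model, so we will request time for that one molecule and proceed.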